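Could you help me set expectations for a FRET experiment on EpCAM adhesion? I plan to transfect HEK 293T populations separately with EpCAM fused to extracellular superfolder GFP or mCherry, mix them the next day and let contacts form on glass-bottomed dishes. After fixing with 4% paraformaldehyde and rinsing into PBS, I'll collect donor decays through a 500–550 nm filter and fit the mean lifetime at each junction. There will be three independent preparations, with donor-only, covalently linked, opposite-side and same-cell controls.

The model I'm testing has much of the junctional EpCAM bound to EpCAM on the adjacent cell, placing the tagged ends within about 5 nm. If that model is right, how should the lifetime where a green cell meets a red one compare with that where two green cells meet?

Follow an EpCAM molecule through your protocol. It is made after transfection and reaches the surface, where it may be cleaved if you detach the cells with trypsin. The cells keep making it, though, so the hours needed to attach and form contacts should replenish the surface. To erase your signal, most junctional protein would have to remain damaged, which is unlikely at established contacts with bright membranes on both sides. Once there, its tag sits in near-neutral medium, where both fluorophores work well.

Next it meets paraformaldehyde. Over several minutes it is crosslinked to its neighbours, which should tend to preserve an existing complex. Fixation can shift the donor lifetime somewhat, but both kinds of junction experience the same treatment and end up in the same PBS. Your linked control will show whether FRET survives.

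Finally, when the donor is excited, it needs a working acceptor nearby. Some donors will be unbound or paired with immature mCherry, and these dilute the effect. The Förster distance for this pair is about 5 nm, so a properly paired donor loses roughly half its lifetime. If half the donors are bound and half to two-thirds of their partners are functional, the mean falls by roughly 7–17%, depending on how the fit weights it. Productive pairs would have to be rare to hide that shift, contrary to your model. At a green–green contact, transfer between identical donors leaves the lifetime essentially unchanged.

If your model is right, the green–red junctions should therefore have a clearly shorter donor lifetime than the green–green ones. As a rough estimate, expect a drop of 0.2–0.4 ns from a baseline near 2.4 ns. Green–green junctions should match your donor-only control, while the covalently linked control will probably show a larger drop.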